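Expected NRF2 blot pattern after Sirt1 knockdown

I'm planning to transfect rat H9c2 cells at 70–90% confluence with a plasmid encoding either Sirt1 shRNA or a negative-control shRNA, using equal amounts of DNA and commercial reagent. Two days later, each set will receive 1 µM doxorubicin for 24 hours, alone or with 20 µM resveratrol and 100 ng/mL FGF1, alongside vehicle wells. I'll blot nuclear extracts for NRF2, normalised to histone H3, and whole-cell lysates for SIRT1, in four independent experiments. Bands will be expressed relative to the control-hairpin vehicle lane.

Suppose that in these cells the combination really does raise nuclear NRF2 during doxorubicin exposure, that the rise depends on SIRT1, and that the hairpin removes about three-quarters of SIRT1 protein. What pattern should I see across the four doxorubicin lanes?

Your cells first spend several hours taking up lipid and DNA, which is stressful and could shift NRF2 or SIRT1 whatever the hairpin sequence. However, NRF2 normally turns over within tens of minutes, so a brief early surge should be long gone by harvest three days later. Any lingering stress is shared by the control-hairpin cells. It would have to push NRF2 near its ceiling to hide the response, which is unlikely in cultures that have recovered normally.

Over the next two days, the cells make the hairpin, lose their existing SIRT1 and fill the dish. Crowding may soften their response to doxorubicin, but both sets experience it, and three days is short for substantial differentiation in full serum. They therefore meet the drugs with SIRT1 already low, and hairpin expression should last through the final day. Resveratrol and FGF1 can then act fully in control cells, while knockdown cells have only about a quarter as much SIRT1 to respond with.

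You should see the strongest nuclear NRF2 band in the control-hairpin lane with doxorubicin plus the combination, clearly above control hairpin with doxorubicin alone. Sirt1 hairpin with doxorubicin alone should be similar to or somewhat below its control counterpart. Sirt1 hairpin with the combination should show a much smaller rise, staying near its own doxorubicin-only lane. Some residual rise is compatible with the remaining SIRT1 and any untransfected cells, and it need not be exactly a quarter. The evidence for dependence is the smaller fold increase with the combination after knockdown.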